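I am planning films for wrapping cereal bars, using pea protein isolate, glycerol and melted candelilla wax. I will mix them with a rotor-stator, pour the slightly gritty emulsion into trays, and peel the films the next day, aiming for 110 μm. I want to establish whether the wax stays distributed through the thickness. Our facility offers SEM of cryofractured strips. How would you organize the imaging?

An unlayered fracture does not establish that wax is dispersed. Films like yours show a compact matrix with globules by SEM, yet three layers when stained sections are viewed by differential interference contrast (DIC). Build your plan around those sections.

1. Color the wax with Sudan Red III before emulsifying, and cast a lipid-free film too.
2. Mark the air sides, section both films identically, and view them by DIC at 200×.
3. Switch to bright field on evenly thick sections. An edge redder than the core suggests extra wax. A band that is no redder, especially one shared by the control, points to settled protein or an edge effect.
4. Use SEM on several areas of both films, seeking porous patches on the air side at 1000× and irregular particles underneath at 2500×. Treat texture as support for the sections.

Some wax probably moves upward during drying, while the bottom layer could be wax-rich or settled protein carrying some wax. Report probable enrichment wherever the band is redder. Call the wax dispersed if the color is even and neither face looks coated beside the control.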